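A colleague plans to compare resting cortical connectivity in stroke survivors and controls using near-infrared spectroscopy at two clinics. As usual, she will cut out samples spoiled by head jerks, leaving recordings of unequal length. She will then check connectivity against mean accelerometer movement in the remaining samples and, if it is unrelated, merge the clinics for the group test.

Her movement average says nothing directly about what was cut. In fMRI, connectivity can pass that check and still vary with data loss, and optical recordings may share the weakness. She should correlate denoised connections with mean movement, samples removed and fraction kept, against permuted nulls, per clinic and merged. She need not establish why a dependence appears to know it threatens her comparison. I recommend excluding corrupted or misregistered recordings and fractions kept below the overall Q1 − 3 × IQR, then repeating all three checks before testing groups.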